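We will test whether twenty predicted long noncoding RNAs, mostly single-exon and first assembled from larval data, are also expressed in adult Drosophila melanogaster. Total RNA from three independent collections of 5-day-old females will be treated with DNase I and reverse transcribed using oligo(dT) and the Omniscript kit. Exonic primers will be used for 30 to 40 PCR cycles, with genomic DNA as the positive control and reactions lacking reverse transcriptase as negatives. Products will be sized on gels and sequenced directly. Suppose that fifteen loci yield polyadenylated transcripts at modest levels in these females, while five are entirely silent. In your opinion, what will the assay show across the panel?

Oligo(dT) primes reverse transcription from poly(A) tails, and PCR then amplifies any template carrying both primer sites. For a single-exon transcript, cDNA and genomic DNA give products of identical size and sequence, so neither the gel nor sequencing can tell them apart. Leftover DNA could therefore, in principle, make a silent locus look expressed.

For that to mislead you, DNA would have to survive DNase I and amplify in the reverse-transcribed samples while failing to amplify in the matched reactions without the enzyme. Both contain the same RNA preparation, so they carry the same residual DNA, and contaminated PCR reagents would also affect both. A few surviving molecules might give an occasional faint band near 40 cycles, but they would not produce a band dependent on reverse transcriptase in all three collections. The design covers this adequately.

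I expect the fifteen transcribed loci to give bands of the predicted size across the three collections, with blank negative controls and sequences matching the intended loci. Modest expression is well within reach of 30 to 40 cycles, although weaker transcripts may need the upper end. Any amplicon spanning an intron will be shorter than its genomic counterpart. The five silent loci should give no specific product from cDNA while amplifying from genomic DNA, confirming that their primers work. The panel should thus show fifteen of twenty expressed in 5-day-old females.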